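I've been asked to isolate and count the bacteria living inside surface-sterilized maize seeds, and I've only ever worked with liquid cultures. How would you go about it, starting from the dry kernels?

I'd sterilize the surface, soften and grind the kernels, then dilute and plate the slurry much as you would a liquid culture. Start with five replicate batches of five uncracked kernels, free of seed treatment, and weigh each batch dry.

Shake them in 70% ethanol for one minute, then in about 2% sodium hypochlorite with a drop of Tween 20 for ten minutes, and rinse five times in sterile water. Check the strength on the bleach bottle before diluting. Plate 100 µL of the last rinse and roll a few kernels over agar. Both controls should stay blank, and if they don't, repeat with longer bleaching.

Soak the kernels in sterile water overnight at 4 °C, which softens them while limiting bacterial multiplication. Grind with a sterile mortar and pestle, adding 9 mL of PBS per gram to give roughly a tenfold dilution. Cracking them first inside a sterile bag stops pieces flying, and wide-bore tips prevent starch clogs. Run a buffer-only blank through the mortar too.

Spread 100 µL of the slurry and three further tenfold dilutions on triplicate plates of R2A or tenth-strength TSA, with 50 to 100 µg/mL cycloheximide if fungi are a problem. Incubate upside down at 28 °C, counting on days 2, 4 and 7. Use plates with about 30 to 300 colonies where possible. CFU per gram is the count divided by the volume plated in mL, multiplied by the total dilution factor, so 50 colonies from the original slurry means 5,000 CFU/g.

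Low counts are common in dry seed. If plates are bare, spread 1 mL across several plates or shorten the bleaching. Broth enrichment or germinating the kernels aseptically will recover more isolates, but neither tells you the original count.

Restreak each colony type twice to purify it, freeze in 20% glycerol at minus 80 °C, and identify by 16S sequencing. Pick early, because spreading Bacillus colonies can swallow their neighbours.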